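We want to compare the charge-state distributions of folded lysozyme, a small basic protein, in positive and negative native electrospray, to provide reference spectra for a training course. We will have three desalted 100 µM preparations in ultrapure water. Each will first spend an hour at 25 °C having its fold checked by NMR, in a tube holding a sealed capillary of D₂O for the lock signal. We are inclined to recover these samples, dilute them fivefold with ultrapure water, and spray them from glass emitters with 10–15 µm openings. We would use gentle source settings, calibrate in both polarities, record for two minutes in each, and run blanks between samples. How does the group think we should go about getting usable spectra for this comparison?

Reusing an NMR sample would ordinarily raise the question of deuterium, since lysozyme has a couple of hundred exchangeable hydrogens and their replacement would shift its mass. Here the D₂O is sealed in its own capillary and never touches the protein, so there is no exchange. An hour at 25 °C is also harmless to a protein with four disulfides that melts above 70 °C or thereabouts.

Contact with glass could add a little sodium. However, leaching into water at room temperature is slow, and we then dilute fivefold, leaving 20 µM protein, a comfortable concentration for native spraying. Dilution does not change the ratio of sodium to protein, but each adduct adds only 22 Da, or under three m/z units at charge eight. Neighbouring charge states are roughly two hundred units or more apart, so modest adduction would not obscure the distribution.

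Electrical discharge deserves more thought, because water has a high surface tension and negative polarity promotes corona. The voltage needed to start a spray scales roughly with the square root of the tip radius. For an opening of 10–15 µm a few millimetres from the inlet, we expect onset at around one kilovolt or somewhat above, compared with three or four for a conventional needle. That should leave a usable window below discharge in both polarities.

Lastly, unbuffered water lets electrode reactions shift the pH. A current of 50 nA for two minutes generates about 60 picomoles of acid or base, which in an illustrative five microlitres is about 12 µM. That is less than one proton per protein molecule, which the side chains can largely absorb, and lysozyme stays folded over a much wider range. Its basic character should give weaker negative spectra with somewhat lower charges, but that belongs to the comparison we want to teach.

Recovering, diluting and spraying the samples exactly as proposed is very likely to give usable reference spectra, so let us do that.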